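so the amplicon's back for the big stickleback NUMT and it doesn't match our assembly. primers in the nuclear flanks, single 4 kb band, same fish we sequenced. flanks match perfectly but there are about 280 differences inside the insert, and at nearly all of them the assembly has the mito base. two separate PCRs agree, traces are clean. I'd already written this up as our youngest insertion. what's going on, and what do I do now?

The assembly is almost certainly wrong inside the insert. Mitochondrial reads probably mapped there during polishing and outvoted the nuclear ones, replacing the NUMT's own bases. PCR error wouldn't repeat across reactions or track the mito differences like this, so trust the amplicon. At about 7% different, this insertion is probably much older than you thought.

1. Confirm it with raw long reads anchored in the flanks, or the unpolished contig. With only short reads, use pairs with one mate in unique flank. These should match the amplicon. If anchored reads show both versions, you have two alleles and the PCR dropped one, but that's unlikely.
2. Patch the assembly with the amplicon sequence, and include the mitogenome in any future polishing reference.
3. Redo the age by placing the corrected sequence in a tree of stickleback mitogenomes and checking for the insertion in other populations and related species. Don't simply divide 7% by a mitochondrial rate, because the nuclear copy evolves more slowly.
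4. Check your other NUMTs the same way, starting with the longest and most mito-like, before naming a new youngest. A quick screen is to find each by its flanks in independent stickleback assemblies and align all copies to the same mitogenome. Identities should be nearly equal, so suspect any of yours that sits several points higher.

Take the claim out of the write-up for now, and tell your coauthors, or the editor if it's submitted. Keep the comparison, though, since it documents an artefact that others dating NUMTs will want to know about.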